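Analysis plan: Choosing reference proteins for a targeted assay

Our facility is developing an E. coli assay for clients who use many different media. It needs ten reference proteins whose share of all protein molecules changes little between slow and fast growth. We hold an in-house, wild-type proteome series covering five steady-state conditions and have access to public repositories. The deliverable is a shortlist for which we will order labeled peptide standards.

The natural first move is to fit our five conditions and pick the flattest proteins. That would reward proteins that look flat through chance or through our choice of media. Single-study slopes often disagree even in direction, and a drifting reference would bias every client result normalized to it. We will therefore select from slopes combined across studies.

1. We will assemble all wild-type, steady-state datasets, batch or continuous, in which the fastest growth is at least double the slowest. Reaching dozens of conditions is the priority.

2. Identifiers will be matched to one genome. Mass fractions will be divided by molecular weight and rescaled to sum to one.

3. A protein must appear in at least half of a dataset's conditions. We will compare adding a pseudocount near the smallest detected fraction with omitting zeros.

4. Each dataset will receive its own regression of ln(fraction) on growth rate, with three or more conditions, yielding slope k and standard error SE. This keeps laboratory baselines from creating false slopes.

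5. Proteins covered by most datasets will be scored as Σ(k/SE²)/Σ(1/SE²). We will check for small datasets that dominate through accidentally low errors.

6. We will rank by closeness to zero and list the individual slopes and signs alongside. Large opposing slopes may reflect real regulation, so such proteins will be excluded even if they cancel.

7. At several subset sizes, we will draw about 100 random sets of conditions, repeat the ranking, and plot how consistently candidates are selected. If the list keeps changing as conditions are added, noise probably still affects it. Large subsets overlap, so their agreement will be optimistic.

The thresholds are practical defaults, and we will test alternatives. Because the scores average over environments, clients studying one particular limitation must verify the references there.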